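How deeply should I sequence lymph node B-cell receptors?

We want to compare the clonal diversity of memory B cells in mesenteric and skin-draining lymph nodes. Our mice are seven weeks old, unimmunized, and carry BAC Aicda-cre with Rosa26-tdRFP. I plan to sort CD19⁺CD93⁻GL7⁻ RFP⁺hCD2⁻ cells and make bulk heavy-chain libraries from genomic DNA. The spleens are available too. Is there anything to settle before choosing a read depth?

Settle which cells go into the tube. With this driver and a sensitive reporter, some B cells recombine while still developing, without detectable hCD2. They later become CD93⁻ naive cells and can account for most labeled mature B cells in a young unimmunized spleen. Naive cells recirculate, so expect them in nodes too. Nearly every one brings a different rearrangement, which would inflate your memory diversity at any read depth.

The size of this effect is not consistent across labs, and splenic estimates may not carry over to nodes. Use those spleens to check. Call the RFP⁺ fraction of splenic transitional T2 cells b, and call the RFP⁺ fraction of mature non-germinal-center cells in each tissue f. Within a mouse, b/f roughly gives the portion attributable to development, given stable labeling and equal survival. For nodes, you are also assuming similar trafficking. The closer it is to one, the less RFP tells you. Cre-negative controls have no recombination and cannot substitute.

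For the sort, proceed from live singlets to dump⁻CD19⁺B220⁺CD138⁻ cells, with CD3 in the dump because T cells can carry the label. Continue through CD93⁻CD43⁻, CD38⁺GL7⁻ and RFP⁺hCD2⁻ gates.

Then add the essential requirement, which is a sign of memory that does not depend on Cre. Make your main library from IgM⁻IgD⁻ cells, ideally IgG⁺ or IgA⁺. For a separate unswitched library, exclude cells with a marginal zone phenotype and take IgM⁺ cells expressing CD73, CD80 or PD-L2. You will miss marker-negative memory clones and should say so.

Nodes will yield few cells, so pool the same animals for both sites instead of relaxing the gates. Another option is immunization, followed by antigen-probe sorting after four weeks or more.

Verify enrichment by sequencing JH4 introns alongside unlabeled naive and germinal center cells. Look at how many sequences are mutated, since a handful can lift the average, and do not read the result as purity. Recheck b/f if you change ages, drivers or reporters.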